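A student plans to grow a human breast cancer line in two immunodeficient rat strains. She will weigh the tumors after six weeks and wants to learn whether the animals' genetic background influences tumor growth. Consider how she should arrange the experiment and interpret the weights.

**1. Most people would implant only in the mammary fat pad, the natural site. Why is that insufficient?**

A natural site can hide a host effect. In mice, MDA-MB-231 growth differs among Rag1-null strains in the flank but not detectably in the fat pad. Whether rats share that pattern is something her design must allow for.

**2. Would switching to the flank solve the problem?**

No. The reverse also occurs in mice: loss of host stromal integrin α11 reduces that line's growth in the fat pad, with no detectable subcutaneous effect. Either site alone can miss something real.

**3. What should she do?**

She should assign separate, age-matched females of each strain to the flank or fat pad, giving four groups. Cell preparation, dose, implantation procedure and pain relief should match, so that these do not change along with site. After confirming placement and weighing the tumors, she should test the strain-by-site interaction. If the strains are indistinguishable at one location, she should write "no strain difference was detected at this site."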